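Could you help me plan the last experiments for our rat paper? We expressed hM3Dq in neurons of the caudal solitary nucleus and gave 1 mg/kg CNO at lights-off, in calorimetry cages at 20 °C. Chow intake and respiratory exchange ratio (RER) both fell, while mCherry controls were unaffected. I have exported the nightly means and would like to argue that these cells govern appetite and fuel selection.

What stands out is 1 mg/kg in a cool room. That dose can drive brainstem neurons hard enough to produce a torpor-like state, and a cold, metabolically suppressed animal also eats little and has a low RER. Your mCherry rats cannot exclude this, because it would come from the targeted cells themselves.

1. Export the existing data by hour. Calculate expenditure in kcal/h as (3.941 × VO2 + 1.106 × VCO2)/1000, with gases in ml/h. Nightly means can bury a brief dip.
2. After three acclimation days and three baseline days, compare vehicle with 0.03, 0.1, 0.3 and 1 mg/kg.
3. Record gas exchange throughout, and take body temperature before injection and 2 and 24 hours afterwards.
4. Repeat the feeding experiment at the lowest effective dose that leaves expenditure and temperature intact. Build the paper on that dose and show higher ones separately.

This range rests on limited mouse evidence, so let your rats set the threshold. If intake only falls when metabolism does, report the effects together.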